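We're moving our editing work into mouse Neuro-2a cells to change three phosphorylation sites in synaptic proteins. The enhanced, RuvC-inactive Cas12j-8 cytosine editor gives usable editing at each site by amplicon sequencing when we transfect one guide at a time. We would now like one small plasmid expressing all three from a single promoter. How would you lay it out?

Editing from a plain three-spacer array roughly matches single-guide editing with this protein in HEK293T cells, although array processing in vitro requires RuvC. It reportedly stays efficient without a 3′ HDV ribozyme. Adding release elements by default may therefore waste space.

Clone just three repeat-spacer pairs between U6 and its terminator. The evidence is narrow and may not carry over to Neuro-2a, so test against both separate and pooled guide plasmids, keeping editor and total guide DNA fixed. If only the array underperforms, try reordering or a 3′ ribozyme before internal tRNAs.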